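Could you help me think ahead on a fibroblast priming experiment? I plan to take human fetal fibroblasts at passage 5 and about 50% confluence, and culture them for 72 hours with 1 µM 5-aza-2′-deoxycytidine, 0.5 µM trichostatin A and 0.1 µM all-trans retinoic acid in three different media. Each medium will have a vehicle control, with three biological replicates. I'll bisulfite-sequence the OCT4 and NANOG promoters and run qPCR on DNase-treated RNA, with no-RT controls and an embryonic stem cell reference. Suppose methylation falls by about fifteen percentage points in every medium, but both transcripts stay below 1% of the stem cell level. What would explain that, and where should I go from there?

Decitabine demethylates only cells that replicate their DNA, and 72 hours with 0.5 µM trichostatin A will probably slow division and kill some cells. Could that account for your drop? Arrest would limit demethylation, so it cannot create the change. Selection would require cells already hypomethylated at both promoters to become a sizeable share of the survivors, roughly a fifth if they were fully unmethylated and the rest were at 80%. That is unlikely in fibroblasts, whereas fifteen points is an ordinary direct effect of this drug.

The explanation is real but partial demethylation, which is insufficient to activate these genes. A promoter starting at 80% would still be 65% methylated. Transcription also needs accessible enhancers and activators, notably OCT4 and SOX2 themselves, which fibroblasts lack. Retinoic acid is unlikely to help, since it promotes OCT4 and NANOG repression in pluripotent cells. The matching results suggest that medium is not the limiting factor.

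I would choose the medium in which the cells grow best and compare the cocktail with and without retinoic acid. Give decitabine first and trichostatin A only for the last 24 hours, allowing more replication. Then supply the missing activators, for example OCT4, SOX2, KLF4 and MYC, to primed and vehicle-treated cells. Compare endogenous OCT4 and NANOG expression and colony yield per viable cell plated, which will tell you whether the priming makes reprogramming easier.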